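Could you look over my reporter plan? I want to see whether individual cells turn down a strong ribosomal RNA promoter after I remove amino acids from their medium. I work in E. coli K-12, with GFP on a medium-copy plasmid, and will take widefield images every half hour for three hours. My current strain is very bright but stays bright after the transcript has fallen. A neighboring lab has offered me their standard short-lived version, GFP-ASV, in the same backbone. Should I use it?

Your host is E. coli, where ASV is a well-established compromise between brightness and turnover, so accept the plasmid.

The tag choice needs rethinking in Streptococcus pyogenes. There, ASV makes single-copy mNeonGreen almost invisible by widefield, while the supposedly stable LDD variant stays visible and decays usefully over hours. That behavior depends on the species. In your cells, LDD should be essentially stable and would leave you with the lingering signal you already have.

Put your promoter in front of GFP-ASV, and keep untagged and promoterless versions in the same backbone. Check that growing cells stand clearly above the promoterless control, then fix the exposure settings. Block translation in one aliquot with an antibiotic to which the strain is susceptible. From background-subtracted fluorescence, calculate k = −ln(F(t)/F(0))/t and half-life = ln(2)/k.

Then remove the amino acids and image as planned. Include a starved aliquot with translation blocked, since starvation can alter turnover. Cells that fade like that aliquot have largely stopped making reporter.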